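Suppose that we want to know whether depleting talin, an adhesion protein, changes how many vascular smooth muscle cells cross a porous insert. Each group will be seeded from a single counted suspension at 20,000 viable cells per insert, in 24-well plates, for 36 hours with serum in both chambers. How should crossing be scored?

Unequal loading is the familiar worry, but the inputs are counted and matched. Less obviously, the condition being compared may govern how completely the target can be recovered, and poor recovery then passes for a biological decrease. Crab hormone-storage organs, for example, become fragile at the molt, so hormone-rich pieces lost in dissection can mimic hormone release.

Here the fragile link is the cell's hold on the membrane. Staining only the underside could undercount talin-depleted cells and suggest a crossing defect.

Carcinoma cells can cross and then drop into the well, and smooth muscle cells should be checked for the same behaviour. Score three places in every group: the underside, the lower medium and the well floor. Count viable floating cells after pelleting, and about eight fields on each fixed surface. Multiply each field mean by surface area over field area, then report underside and lower-well cells separately, with their sum as the estimate of crossing.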